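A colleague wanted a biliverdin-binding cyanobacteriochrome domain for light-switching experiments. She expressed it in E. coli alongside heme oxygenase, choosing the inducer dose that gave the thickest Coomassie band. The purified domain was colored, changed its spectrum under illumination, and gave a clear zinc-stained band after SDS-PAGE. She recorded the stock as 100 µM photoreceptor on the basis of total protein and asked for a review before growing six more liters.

Her checks establish that some chains carry covalently attached, working chromophore. A stock consisting mainly of empty chains would pass them all. Selecting the thickest band may even favor such a stock, because rapid synthesis probably exceeds the cells' capacity to provide biliverdin.

Before scaling up, she should repeat the culture with one tenth as much inducer and examine both products by denaturing intact-protein LC-MS. After combining scans covering both forms and deconvoluting, she should find the bare chain and its partner about 583 Da heavier. The heavier peak's share of their combined intensity estimates occupancy, provided they ionize similarly. Multiplying that share by 100 µM gives the loaded concentration of her original stock.

She should then pick the growth condition with occupancy and yield both in view. If she needs more loading, she can incubate the weakly induced product with tenfold excess biliverdin, repurify, and remeasure. In smURFP, gentler induction can improve loading severalfold, but whether her domain responds as strongly is unknown until she compares the two cultures.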